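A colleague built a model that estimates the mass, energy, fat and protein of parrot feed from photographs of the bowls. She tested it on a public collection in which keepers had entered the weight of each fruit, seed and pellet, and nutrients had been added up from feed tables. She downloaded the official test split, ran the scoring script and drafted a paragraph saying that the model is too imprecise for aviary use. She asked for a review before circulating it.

Audit the collection's reference values, then report scores against both the published and the corrected versions. Each reference is a sum of keepers' entries, so one mistyped seed weight spoils every nutrient those seeds supply. The model sees a normal bowl and gets blamed for underestimating it.

Very few slips are needed. If k of n references are too high by a large amount E, mean absolute error (MAE) gains about kE/n, while the residual standard deviation rises from s to about sqrt(s² + kE²/n). Because E is squared, mistakes in under 1% of bowls can widen agreement limits as much as tenfold. Whether that has happened here remains to be checked, with the predictions put aside.

1. For every split, list the quartiles, standard deviation and extremes of each target. A long tail is normal, but kilograms of food in a parrot bowl are not.
2. Compare each ingredient with its usual serving, and check that the weights add up to the stated total. A believable total can conceal an absurd entry.
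3. Open the photographs of flagged bowls. Change a weight only on independent evidence, such as an obvious misplaced decimal, and recalculate mass and all nutrients. Keep real large feeds, leave irreparable records out of the corrected version, and log each decision.
4. Score identical predictions against both versions. With d as prediction minus reference, MAE is mean(|d|), percentage error is 100 × MAE / mean(reference), and Bland–Altman limits are mean(d) ± 1.96 × SD(d). Use each version's own reference mean.
5. Present both, with counts of changes and exclusions. The published labels allow comparison with other work, and the corrected ones better describe accuracy.

Finally, check whether isolated points still control the Bland–Altman limits. Investigate them, but never drop a bowl merely because the model missed it. If the audit finds nothing, her single evaluation stands.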